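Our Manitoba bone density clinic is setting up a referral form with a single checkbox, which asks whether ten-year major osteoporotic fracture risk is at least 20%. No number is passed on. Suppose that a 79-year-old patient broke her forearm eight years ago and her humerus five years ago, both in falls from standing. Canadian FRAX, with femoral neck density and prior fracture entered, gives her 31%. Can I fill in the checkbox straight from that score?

Yes, you can. Her history is one for which FRAX runs low, but that cannot change your answer.

Among Manitoba patients referred for bone density scans, the calculator underestimates risk after a clinical vertebral fracture or multiple fractures more than two years old. When you need the probability itself, you multiply the major osteoporotic figure by 1.3 for either history, and the hip figure by 1.7 for two or more fractures. This matters for classification when the raw score lies somewhat below the cutoff. A patient with the same two fractures and a score of 18%, for example, would move to about 23% and belong on the other side of your line.

Your patient is already at 31%, and the correction only moves scores upward. She is well over 20% with or without it, whatever causes the underestimation. Since the form passes on nothing but that yes or no, further arithmetic would give the recipient exactly the same information. Tick the box and send the referral.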